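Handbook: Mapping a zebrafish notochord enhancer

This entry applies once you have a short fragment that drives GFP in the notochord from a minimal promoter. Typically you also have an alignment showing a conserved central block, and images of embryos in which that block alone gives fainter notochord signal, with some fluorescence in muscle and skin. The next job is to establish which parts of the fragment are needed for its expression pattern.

1. Choose as your reference the shortest fragment that remains notochord-specific. Include sequence beyond the conserved block, because strict alignments can miss functional edges.

2. Score notochord and other tissues separately for every truncation, and test the core in reverse orientation. A weaker, broader core is not a miniature of the enhancer. It may reach the notochord through general activity that the intact element controls differently.

3. Test the flanks in two ways. Delete the left, the right and both, then make three matching constructs that replace those bases with unrelated sequence of equal length. This step matters most. The two operations create different spacing and junctions, and a core that glows alone can be completely silent between replaced flanks. Trimming therefore cannot show that the flanks are dispensable.

4. Split the core and mutate it in blocks. Activating and repressing elements can sit side by side, so look for gains of expression as well as losses.

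5. Rebuild informative core mutations in the reference, where their effects may differ. Claim necessity or sufficiency only for the contexts you tested.

6. Follow up any disagreement between deletion and replacement. An accidentally created repressor site is possible, but less likely if nonoverlapping replacements each silence GFP. Try a second replacement sequence and native truncations of intermediate length, since a middle-sized fragment can be silent when a shorter one works. Confirm silence in several independent lines carrying a transgenesis marker, imaged beside the reference, to exclude failed transgenesis or a poor insertion site.

The evidence for such disagreement is narrow, and its frequency is unknown, so let step 3 decide for your element. Flanks might counteract repression within the core, but that is unproven, and the endogenous locus may behave differently. The concern is probably smaller when the core matches the reference in both brightness and specificity.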